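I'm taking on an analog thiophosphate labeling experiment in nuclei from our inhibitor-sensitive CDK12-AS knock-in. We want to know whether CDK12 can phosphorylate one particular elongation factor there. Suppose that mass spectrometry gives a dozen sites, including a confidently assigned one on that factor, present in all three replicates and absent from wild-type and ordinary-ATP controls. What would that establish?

A dozen is few, and we'd be depending on a native supply of enzyme to build up measurable product. Being inhibitable doesn't mean that it can. Endogenous CDK12-AS may label only weakly, perhaps because it is scarce or its sites are taken. For a broad map I'd express more and verify its binding to cyclin K.

But that weakness misleads by hiding substrates, so it threatens conclusions that rest on absence or completeness. Mine would rest on a site that is present, reproducible and dependent on both the engineered kinase and the analog. Missing a hundred others wouldn't remove it.

I'd report good evidence that CDK12 can phosphorylate this factor in isolated nuclei. The knock-in alone would have answered our question, and I would have no reason to add kinase.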